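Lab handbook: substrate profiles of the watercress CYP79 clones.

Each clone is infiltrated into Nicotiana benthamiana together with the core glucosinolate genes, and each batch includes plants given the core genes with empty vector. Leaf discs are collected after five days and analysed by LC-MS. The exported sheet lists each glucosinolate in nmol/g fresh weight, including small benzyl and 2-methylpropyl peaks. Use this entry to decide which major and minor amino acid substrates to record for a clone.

The roughly 1 nmol/g of benzyl glucosinolate in empty-vector leaves can vanish when an active CYP79 is present, as can 2-methylpropyl background. Subtracting it may delete real activity.

1. Add an active enzyme of different specificity at matched strain doses: CYP79D2 for benzyl, or CYP79A2 for 2-methylpropyl. A drop below empty vector shows that the background is unstable.
2. Record unsubtracted amounts beside both controls and the detection limits. Do not subtract the enzyme control either, because evidence for suppression is thin and weak clones may suppress less.
3. With clone mean M and empty-vector mean B, attribute between max(0, M − B) and M, because any fraction of the background may remain. This ignores sampling error and assumes host production does not rise.
4. Score a significant excess over B as support. Score equality as unresolved, since it could be entirely enzyme product, and test microsomes for oxime formation from that amino acid alone.
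5. Try both core pathways before ranking substrates, and test chain elongation separately, because partner genes change the profile. Results apply to this host only.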